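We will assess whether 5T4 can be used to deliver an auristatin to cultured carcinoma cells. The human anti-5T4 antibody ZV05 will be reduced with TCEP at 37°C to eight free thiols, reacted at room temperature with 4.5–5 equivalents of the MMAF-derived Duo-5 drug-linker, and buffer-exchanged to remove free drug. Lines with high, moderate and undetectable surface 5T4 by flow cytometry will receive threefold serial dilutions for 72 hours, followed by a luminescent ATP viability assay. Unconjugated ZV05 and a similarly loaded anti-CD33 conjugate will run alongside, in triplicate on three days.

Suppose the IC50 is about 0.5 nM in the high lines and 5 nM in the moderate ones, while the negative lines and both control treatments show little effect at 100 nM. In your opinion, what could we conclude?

Consider what the antibody goes through. TCEP opens its four interchain disulfides, while the buried ones supporting the variable domains largely survive. Noncovalent contacts hold the chains together, and the drug-linker attaches well away from the binding loops. Some affinity could be lost, but to undermine your conclusion the loss would have to abolish targeting, which is hard to reconcile with killing at 0.5 nM. Weaker binding would only make you underestimate what 5T4 can deliver.

Once in the medium, the conjugate binds, enters the cell over minutes to hours, and releases its payload in lysosomes. The cell arrests when it next attempts mitosis, and 72 hours allows most carcinoma lines to get there. Could the drug enter another way, through fluid uptake or as residual free drug-linker? The anti-CD33 conjugate faces the same opportunities and does little at 20 to 200 times the active concentrations, so those routes are minor.

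The negative cells might also divide slowly or tolerate auristatins better. That could affect the ranking between lines, but it cannot explain why the same positive cell responds to the ZV05 conjugate while ignoring both controls.

You could conclude that ZV05 delivers active auristatin to these cultured cells through 5T4, with potency that tracks surface expression. The effect requires the payload, and the high lines are at least roughly 200-fold more sensitive than the negative ones. ATP loss combines growth arrest and death, so describe it as reduced viability, but the delivery conclusion stands.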